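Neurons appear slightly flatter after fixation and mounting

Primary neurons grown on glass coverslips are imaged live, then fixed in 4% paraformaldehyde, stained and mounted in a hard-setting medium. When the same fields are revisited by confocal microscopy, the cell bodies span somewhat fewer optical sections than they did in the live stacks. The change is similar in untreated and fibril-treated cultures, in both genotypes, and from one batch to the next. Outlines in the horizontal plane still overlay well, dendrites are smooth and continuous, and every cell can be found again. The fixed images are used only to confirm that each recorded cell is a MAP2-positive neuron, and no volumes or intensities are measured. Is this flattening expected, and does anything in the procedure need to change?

Yes, this flattening is expected, and nothing needs to change. Fixation causes a little shrinkage, and hard-setting media lose water as they cure, compressing cells mainly in height because they are anchored to the glass. The change in refractive index between live medium and mountant also alters apparent depth, so some of the difference may be optical.

Your observations are what you would expect from a sound preparation. The outlines overlay, the dendrites are intact, every cell can be found again, and the effect is similar across treatments, genotypes and batches. A slightly shorter cell body has no bearing on whether a cell is MAP2-positive, so carry on as you are. A maximum-intensity projection of each stack is the easiest way to match cells, since it removes the need to find corresponding optical sections.

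If you later want to measure height or volume, use the live stacks, or image the fixed cells in PBS or a non-setting medium with a spacer and a suitably matched objective.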